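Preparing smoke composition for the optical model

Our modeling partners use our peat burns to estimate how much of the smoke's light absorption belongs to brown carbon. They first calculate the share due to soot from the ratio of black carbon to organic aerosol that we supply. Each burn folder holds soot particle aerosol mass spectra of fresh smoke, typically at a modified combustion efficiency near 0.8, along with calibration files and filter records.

In smoldering smoke, clusters from C₅⁺ upward can form roughly 90% of the apparent soot signal, probably through laser charring of organics.

1. Sum only C₁⁺–C₄⁺, because C₅⁺ leads the excess, and false soot takes absorption away from brown carbon.

2. Divide this nitrate-equivalent sum by collection efficiency and by a four-ion relative ionization efficiency, so that calibration and sample match.

3. Divide by simultaneous laser-on organics, since laser-off values run lower.

4. Verify the ratio against thermal-optical filters before sending it, because the cutoff has had little testing.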